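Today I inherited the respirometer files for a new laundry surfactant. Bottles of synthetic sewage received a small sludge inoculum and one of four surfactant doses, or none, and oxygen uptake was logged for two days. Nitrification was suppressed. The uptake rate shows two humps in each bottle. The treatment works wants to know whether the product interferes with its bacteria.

My first impulse is to compare the opening exponential rises. But that ignores the second hump, and an unchanged rise could hide offsetting shifts in maximal rate and substrate affinity. I need both quantities for both humps.

Oxygen consumed can track growth just as heat does in a calorimeter. I will therefore graph uptake rate R against total oxygen used, U, which removes lag differences. Treating the humps as consecutive segments, with U running on throughout, I will fit R = r0·(U + Ui)·(U0 − U)/(U0 − U + K). Here Ui is the inoculum's oxygen equivalent, r0 the saturated growth rate, U0 the extrapolated exhaustion point, and K the half-saturation constant. The transition and endogenous tail stay out.

Then I will plot y = x·r0,dose/r0,control against x = K,control/(K,control + K,dose) for each hump. From (0.5, 0.5), downward means a lower maximal rate, toward the origin means weaker apparent affinity, and sideways means compensation.

I am borrowing this from limited calorimetric evidence, so I should check against biomass samples that oxygen tracks growth within each phase.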